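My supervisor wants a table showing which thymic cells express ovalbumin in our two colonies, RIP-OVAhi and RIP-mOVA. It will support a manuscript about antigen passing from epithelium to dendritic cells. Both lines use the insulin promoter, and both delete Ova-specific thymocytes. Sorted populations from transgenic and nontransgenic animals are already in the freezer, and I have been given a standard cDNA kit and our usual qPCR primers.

Before anything else, I will set aside RNA so that I can copy each strand separately. The kit would merge sense and antisense into one signal, and I could then list whole populations as antigen producers by mistake.

Each colony needs its own survey, however similar their promoters and tolerance look. I expect RIP-OVAhi to be positive only in mature medullary epithelium, in which case ordinary qPCR will do. For RIP-mOVA, I expect signal in dendritic cells and other subsets, so only nontransgenic samples count as negatives.

The saved RIP-mOVA aliquots will get reverse primer for sense RNA, forward primer for antisense RNA, or enzyme with no primer for background. If the last amplifies strongly, I will use tagged primers. After standard-curve conversion and background subtraction, my table will list sense copies and sense divided by sense plus antisense.

The evidence for antisense is indirect, so I will check my assignments by hybridizing sections for sense Ova with lineage markers. The manuscript should claim transfer only for cells that present antigen while lacking that message.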